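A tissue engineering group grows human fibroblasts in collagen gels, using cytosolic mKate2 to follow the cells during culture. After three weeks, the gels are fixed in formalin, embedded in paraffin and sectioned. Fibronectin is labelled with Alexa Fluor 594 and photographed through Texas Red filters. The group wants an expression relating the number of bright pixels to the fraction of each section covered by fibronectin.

Each pixel sums all light passing the filter. Because mKate2 can remain fluorescent after paraffin processing and dewaxing, both cells and antibody can contribute.

Let S be the stained fraction, R the reporter fraction above threshold, and O their overlap. Ignoring autofluorescence, the measured fraction is M = S + R − O. The excess, R − O, cannot be negative.

To recover S, make R negligible: label fresh sections with Alexa Fluor 647 and confirm that antibody-free sections score almost nothing there. Survival in gels is uncertain, so compare unstained sections with and without mKate2 through Texas Red filters.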